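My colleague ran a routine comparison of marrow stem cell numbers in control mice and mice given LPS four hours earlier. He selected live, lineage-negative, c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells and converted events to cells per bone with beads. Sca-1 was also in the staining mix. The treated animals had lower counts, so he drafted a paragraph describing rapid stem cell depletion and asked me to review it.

This gate cannot establish depletion. Stem cells turn CD201 down within hours of LPS, so they leave his gate while remaining in the marrow. He should reanalyze both groups as Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, then describe CD201 within that population as its own outcome. If the total holds while CD201⁻ cells replace CD201⁺ cells, his paragraph should describe marker downregulation. A steady total is expected at four hours, although the supporting evidence is slim, so he should also compare Sca-1 and c-Kit histograms between groups.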